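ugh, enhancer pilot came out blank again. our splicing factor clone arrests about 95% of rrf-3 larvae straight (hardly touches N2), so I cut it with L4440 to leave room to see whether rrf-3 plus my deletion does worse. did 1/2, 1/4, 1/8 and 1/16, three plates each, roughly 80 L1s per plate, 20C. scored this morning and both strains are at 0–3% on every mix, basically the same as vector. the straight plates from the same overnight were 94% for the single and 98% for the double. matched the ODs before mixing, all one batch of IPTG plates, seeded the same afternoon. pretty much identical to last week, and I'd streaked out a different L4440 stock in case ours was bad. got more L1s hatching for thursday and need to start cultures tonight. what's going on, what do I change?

Most likely you have a very steep dose response, and the whole useful range lies between half strength and straight. A clone that barely touches N2 is probably only just over threshold in rrf-3, so replacing even a third with vector can nearly abolish arrest. L4440 also makes a short dsRNA of its own, which may compete. Your straight plates show that the clone and induction work, and the repeat with a new stock argues against bad vector.

Tonight, grow both cultures as before, and seed 100, 90, 80, 70, 60 and 50% clone, plus vector alone. Keep three plates per strain and 80 L1s per plate. Make each mix once for both strains, and keep the induction time the same, since small differences matter on a steep curve. You want the strongest mix that leaves the single at roughly 5 to 20% arrest. A low baseline is fine, since you're only looking for an increase. If the single collapses between adjacent mixes, check the double on the weaker one or test between them. The 94 versus 98% is too near the ceiling to mean anything yet.

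The other possibility is that the vector bacteria outgrow the clone on the plate, leaving less of it than you mixed. Suspect that if even 90% is blank. Seeding concentrated cultures, induced in liquid with 1 mM IPTG for three to four hours, leaves less room for the ratio to drift. To check directly, streak a mixed lawn and run insert PCR on about twenty colonies.

If you have spare L1s, add straight clone on plates with 1, 0.1, 0.01 and 0.001 mM IPTG. That avoids mixing altogether and is my fallback if the narrow series is erratic. Also try your deletion without rrf-3 against N2 on straight clone, since N2's weak response already leaves room for enhancement. Include it on your chosen mix too, since the double needs to exceed both singles.

Before tossing today's plates, look again tomorrow for slow growth or sterility at 1/2, which may separate the strains below the arrest threshold. If the double does come out worse, test an unrelated weak clone to check that the deletion isn't simply enhancing RNAi.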